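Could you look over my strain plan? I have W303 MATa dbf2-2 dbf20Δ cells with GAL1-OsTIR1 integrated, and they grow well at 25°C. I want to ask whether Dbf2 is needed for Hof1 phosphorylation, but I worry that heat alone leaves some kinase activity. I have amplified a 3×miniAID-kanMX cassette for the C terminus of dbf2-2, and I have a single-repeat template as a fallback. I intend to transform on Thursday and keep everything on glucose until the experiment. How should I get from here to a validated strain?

The usual approach is to tag directly and trust that the degron is harmless until induced. Here, the weakened Dbf2-2 protein supplies all of an essential activity, and a C-terminal tag makes the cells inviable without auxin or galactose. One repeat is lethal too, so your fallback will not help. Any survivors would be suspect for mistargeting or suppressors.

Postpone Thursday's transformation and work in this order.

1. Introduce CDC14-TAB6-1 by crossing or integration, and confirm it by sequencing. This is the decisive step. Dbf2 promotes release of Cdc14 from the nucleolus, and this dominant allele loosens Cdc14 anchoring enough for tagged cells to grow well.
2. Transform that strain with your three-repeat cassette, selecting on YPD with G418 at 25°C. Check the integration and confirm that recombination retained the temperature-sensitive mutations.
3. Spot the clones and their untagged parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. The bypass is partial, so tagged clones should fail on galactose plus auxin and grow on the other plates.
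4. Freeze independent clones as MATa dbf2-2-3×miniAID::kanMX dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. Record the background markers and whether wild-type CDC14 remains.
5. Choose your harvest time from a western blot time course at the intended temperature, since failure to grow does not prove complete depletion. If you combine heat with degradation, pilot that separately.

Deregulated Cdc14 can itself change phosphorylation, so every control on your Hof1 gel must carry the bypass and be matched for heat, sugar, auxin and cell-cycle stage. Monitor budding, DNA content and lysis as well. Depleted cells can split their septin rings and rebud at 30°C, and untagged cells with the bypass exit mitosis at up to 35.5°C, so you cannot assume a uniform arrest.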